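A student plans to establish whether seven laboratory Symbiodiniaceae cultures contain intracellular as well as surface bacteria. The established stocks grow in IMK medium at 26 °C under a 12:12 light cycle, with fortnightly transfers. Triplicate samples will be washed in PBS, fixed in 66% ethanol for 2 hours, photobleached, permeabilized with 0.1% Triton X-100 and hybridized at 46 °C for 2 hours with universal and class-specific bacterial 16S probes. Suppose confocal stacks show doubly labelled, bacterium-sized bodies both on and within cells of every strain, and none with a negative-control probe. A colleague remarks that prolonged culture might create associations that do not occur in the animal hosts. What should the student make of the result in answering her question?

Let's follow the bacterial ribosomes, since their RNA is what we detect. The PBS wash removes free and loosely attached bacteria, leaving the firmly attached and internal ones. Ethanol fixes these with their RNA in place, photobleaching reduces algal pigment fluorescence, and Triton helps the probes enter. Some bacteria may be lost or remain unlabelled along the way, but that would make us undercount. To create false residents, processing would have to carry whole bacteria through the algal wall in every strain, which is implausible for a treatment that opens membranes to short probes.

At hybridization and imaging, could something else supply the signal? Residual pigment or trapped probe should also show up with the negative control. Chloroplast ribosomes can bind a universal probe, but we have a class-specific label too, on discrete, bacterium-sized bodies. Light from surface bacteria can blur inward by roughly a micrometre, which makes bodies at the edge ambiguous but cannot place them deep in a cell roughly ten micrometres across.

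Now we go back to the source, where the colleague has a fair point: repeated transfers could select for or introduce associations absent from the animal. But our question is whether these seven cultures contain such bacteria. Even if every association arose in the flask, that answer would be unchanged.

She should conclude that all seven cultures contain both intracellular and surface bacteria. Whether the same holds in animal hosts is a separate question, which would need freshly isolated symbionts.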